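A little extra mass is enough to hide part of a modified uridine from a mass spectrometrist. When enzymes break transfer RNA into units, certain uridines appear partly at this heavier mass, probably through a side reaction during cleavage. Anyone counting only the expected mass finds too few.

A protein synthesised in blood cell lysate can also come out altered, because resident enzymes add phosphates. In a later degradation assay it reaches a protected state sooner, and too little seems degradable. Both mixtures are employed for one job, yet the lysate does another as well, and the digest probably does too.

**Exercise**

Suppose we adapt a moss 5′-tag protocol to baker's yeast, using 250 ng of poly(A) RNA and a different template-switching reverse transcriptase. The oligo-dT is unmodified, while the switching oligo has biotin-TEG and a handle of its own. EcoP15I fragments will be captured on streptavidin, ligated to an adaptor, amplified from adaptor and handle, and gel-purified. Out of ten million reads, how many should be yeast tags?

**Solution**

The estimate hinges on a catalyst making just one kind of product. Where other susceptible molecules are present, related products accumulate and the intended one's share shrinks. Here the catalyst is reverse transcriptase, and the susceptible bystander is probably the primer, whose free 5′ end may trigger switching as an RNA end does. Products of tag size would pass even the gel. Suspect, therefore, a shortfall of yeast tags, although no number can be predicted.

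Unlike added phosphates, this alteration is best prevented at the outset. Give the oligo-dT a 5′ biotin-TEG, just like the switching oligo. Scant evidence supports this as a way to suppress primer-containing byproducts, and the mechanism is unconfirmed. The poly(A) fragments it brings onto the beads have no handle and should not amplify exponentially. Because the enzyme is different, make pilot libraries from the same RNA with and without the modification. Count primer-containing reads in both directions before filtering, and base your estimate on the cleaner library.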